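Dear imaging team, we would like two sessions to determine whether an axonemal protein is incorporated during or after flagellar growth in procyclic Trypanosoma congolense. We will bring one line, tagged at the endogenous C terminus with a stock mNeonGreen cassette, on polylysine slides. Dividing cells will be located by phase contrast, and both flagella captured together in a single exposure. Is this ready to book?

Unequal bleaching is our usual concern with intensity comparisons, but your single shared exposure takes care of it.

We would pause over the use of one engineered allele to establish when something normally happens. Keeping a gene at its own locus doesn't guarantee that it keeps all its controls, and if those change, its product can be delivered ahead of time to a perfectly normal location.

Stock C-terminal cassettes substitute their own 3′ untranslated region (UTR), and trypanosomatids rely heavily on these regions to regulate expression. The added fluorophore might also loosen interactions that postpone incorporation. A late protein could then light up both flagella evenly, and you would report addition during growth from flawless images.

Either mechanism might explain what happens in T. brucei, where C-terminal tagging can leave a late protein axonemal yet eliminate its enrichment in the old flagellum. That rests on two proteins of one complex, so for T. congolense it is a reason to check, with no assurance that the same will occur.

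Please book once you also have an N-terminal mNeonGreen line with its native 3′ UTR. We will image both identically, calculate each cell's new-to-old ratio of background-corrected intensity per unit length, and plot it against new flagellum length. Agreement near one would support incorporation during assembly. Disagreement would call for an antibody, or electron microscopy of the structure, in wild-type cells. If you must run the single line now and find equal brightness, report that the fusion can enter growing axonemes, and state that the native protein may still be added later.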